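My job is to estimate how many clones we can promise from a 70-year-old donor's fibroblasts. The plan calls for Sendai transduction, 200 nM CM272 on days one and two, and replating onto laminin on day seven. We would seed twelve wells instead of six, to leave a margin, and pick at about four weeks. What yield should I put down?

It's tempting to multiply an efficient method by a proven enhancer. That assumes the two are independent, though, and this method relies on the cell continuing to tolerate a foreign, self-copying molecule. If the enhancer ends that tolerance, every well suffers the same loss. A margin covers bad luck, but does little against a failure that all the wells share.

The molecule here is Sendai RNA, and CM272 raises interferon response genes in fibroblasts within 48 hours. The drug can't make iPSCs without the factors. We could lose a month and then blame the donor's age.

So I'll put down possibly zero. The evidence is thin and interferon is only the probable cause, but CM272 after Sendai can prevent colony formation entirely. Its roughly threefold benefit belongs to lentiviral and episomal reprogramming. Moving the dose earlier and washing it out is untested, and the antiviral genes would already be on.

I'll recommend deleting CM272 and basing our promise on untreated Sendai wells alone. If the group wants the drug, we should switch to episomal plasmids and treat after transfection.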